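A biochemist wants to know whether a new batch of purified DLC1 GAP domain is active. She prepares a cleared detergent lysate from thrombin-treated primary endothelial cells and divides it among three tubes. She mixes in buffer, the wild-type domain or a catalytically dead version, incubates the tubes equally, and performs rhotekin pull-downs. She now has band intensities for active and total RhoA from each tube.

Write the measured RhoA-GTP as T = B + E, where B comes from the basal membrane and E from everywhere else. In intact endothelium, DLC1 can suppress B while E keeps T high. That calls for imaging an active-Rho relocation sensor by total internal reflection fluorescence.

Here, however, the GAP was added after lysis and meets one mixed pool. If a fraction k survives its action, the signal becomes kB + kE = kT. The pull-down therefore measures the effect directly. Divide active by total RhoA, then by the buffer tube's ratio, to obtain k. A reproducible drop with wild type alone shows activity.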